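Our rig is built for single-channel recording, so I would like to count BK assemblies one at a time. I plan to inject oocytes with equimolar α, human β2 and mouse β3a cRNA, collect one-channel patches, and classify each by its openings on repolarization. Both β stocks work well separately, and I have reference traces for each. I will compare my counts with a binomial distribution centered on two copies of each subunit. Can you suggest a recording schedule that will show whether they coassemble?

Change the injection before you spend weeks collecting patches. At equal doses, this pair behaves essentially like β2, which has an incorporation advantage of about fourfold or more. You could not guess that from β3a's strong expression alone, or from its inactivation, which is two to three times faster. The competition precedes recording, so it affects single channels too, and scarce β3a behavior could look like a failure to coassemble.

1. Transcribe both β cRNAs in parallel. In one oocyte batch, keep β2:α around 1:1 and inject β2:β3a at 1:4, 1:8, 1:12 and 1:24, plus single-β controls.
2. Replace your binomial probability of 0.5 with p = sQ2/(sQ2 + Q3), the effective β2 fraction for injected amounts Q2 and Q3. If the advantage s is four, equal doses give p = 0.8, and balance requires 1:4.
3. Estimate s using larger inside-out patches from every group. Give timed exposures to 0.05 mg/ml trypsin without calcium, and test between them at +160 then −160 mV in 10 µM calcium. Continue until digestion is complete, and divide steady currents by the final value to get f.
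4. Describe each control by f = [1 − exp(−t/τ)]^n. Look for n near four, supporting full occupancy, and τ2 about seven times τ3. Without distinct rates, this calibration fails.
5. Set a = exp(−t/τ2) and b = exp(−t/τ3). Fit the entire series with f = [1 − pa − (1 − p)b]^4 for random mixing, then f = p(1 − a)^4 + (1 − p)(1 − b)^4 for segregation. Allow each model just one shared s, and inspect residuals ratio by ratio. Slow tail amplitude against f should also curve under mixing and be almost linear under segregation.
6. Collect your single channels near 1:8, with at least 40 sweeps apiece. Score immediate, reduced-conductance tail openings. Pure β3a produces them in nearly every sweep and pure β2 does not produce them, so intermediate frequencies within one channel indicate coassembly.

Base any expected counts on the fitted p. Support for random mixing is modest and does not establish independence, so treat the binomial as a hypothesis to check.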